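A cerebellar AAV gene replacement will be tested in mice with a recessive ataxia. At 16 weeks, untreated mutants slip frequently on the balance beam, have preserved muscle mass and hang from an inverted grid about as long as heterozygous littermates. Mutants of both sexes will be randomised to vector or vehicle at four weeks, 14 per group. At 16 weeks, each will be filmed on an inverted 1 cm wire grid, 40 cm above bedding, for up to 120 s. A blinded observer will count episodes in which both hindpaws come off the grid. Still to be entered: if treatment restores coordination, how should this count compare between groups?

The expected direction depends on why a mouse takes both hindpaws off the grid. Inverted hanging is principally a test of strength, in which losing the hindlimb hold is read as a step towards falling. Carrying that interpretation over to ataxia would predict fewer episodes after treatment, but it requires the releases to be involuntary.

Weakness is unlikely to drive the count here, since the mutants retain muscle mass and hang about as long as heterozygotes. The same observation makes a large difference in observation time unlikely. Body weight and sex could affect hanging, but randomisation should distribute the sexes reasonably, and any weight gained through treatment is probably secondary to how the animals behave on the wire.

That behaviour is the substantial concern. A capable mouse travels across the grid, turns, and may let its hindquarters swing down while holding on with its forepaws, as healthy mice do on cage lids. It can then lift its feet back and repeat the manoeuvre. An ataxic mouse with normal strength can hook all four paws around a 1 cm mesh and stay almost still, scoring close to zero. Unlike the beam, the grid never obliges it to take a step. Mutants that do move may misplace their feet, but losing both hindpaws together is a poor match for a single misplaced step. Restored coordination could therefore remove a few accidental releases while adding more voluntary ones, and blinding cannot separate them under the present definition.

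The forecast to be entered is that effective treatment will probably raise the count relative to vehicle. Confidence in that direction is modest, because normal hanging times do not reveal whether these mutants cling or roam. The count will accordingly be exploratory, with time spent moving scored from the same films, and beam slips will determine whether coordination has recovered. A higher count in treated mice will not be taken as evidence of worsening.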